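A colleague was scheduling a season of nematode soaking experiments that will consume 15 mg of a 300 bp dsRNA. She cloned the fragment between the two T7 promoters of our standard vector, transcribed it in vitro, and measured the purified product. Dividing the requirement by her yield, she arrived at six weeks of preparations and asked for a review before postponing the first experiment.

Yields like hers come from polymerases travelling toward each other on one insert, where they probably interfere. Her schedule therefore assumes an avoidable severalfold loss. She should build a template with two outward-facing promoters, about 225 bp apart, each transcribing its own copy of the fragment, with the copies as direct repeats. Three terminators at each end, followed by RNase T1 trimming of the product, will also reduce apparent multimers compared with run-off. Because the gain varies, she should reschedule from a new pilot's purified, full-length yield, allowing time for cloning.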